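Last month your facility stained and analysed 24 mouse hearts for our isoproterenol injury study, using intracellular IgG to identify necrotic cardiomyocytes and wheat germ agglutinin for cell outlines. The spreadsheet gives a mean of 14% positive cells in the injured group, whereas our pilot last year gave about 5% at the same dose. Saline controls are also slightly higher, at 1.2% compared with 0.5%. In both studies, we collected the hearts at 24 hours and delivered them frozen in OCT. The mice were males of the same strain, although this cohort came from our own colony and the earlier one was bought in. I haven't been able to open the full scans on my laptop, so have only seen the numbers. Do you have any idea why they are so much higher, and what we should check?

My best bet is a real difference between the cohorts, but the higher saline value means we should rule out a scoring shift first. Isoproterenol injury varies considerably with substrain, age, weight and stress, so colony and purchased mice can respond quite differently. Compare those records, along with the drug lot, salt form, route and preparation. Isoproterenol oxidises in solution, so an older pilot solution could have caused less injury.

The next possibility is staining or analysis. Both groups rose by a similar factor, about 2.5 to 3, which would fit brighter staining or a lower threshold, although the control difference could be noise. Outlines that include interstitial IgG also create false positives, especially in oedematous or poorly rinsed hearts. Sampling matters too, because injury concentrates towards the apex and subendocardium.

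The quickest check is to ask us for small image crops from three injured and three saline hearts per study, with positive cells marked, plus the acquisition settings and section levels. These will open on your laptop. True positives have IgG filling the cytoplasm and usually cluster, whereas false ones follow cell rims, folds and edges. Have someone count them blind, and plot the individual animals to see whether a few drive the mean.

If manual counts remove the gap, both studies need reanalysis at matched levels, with outlines shrunk slightly and thresholds set by the same rule against each batch's controls. If it persists, have spare sections from both studies stained and imaged together. A difference that survives that is real, so analyse each cohort against its own controls and run a small dose trial in your colony before the next study.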